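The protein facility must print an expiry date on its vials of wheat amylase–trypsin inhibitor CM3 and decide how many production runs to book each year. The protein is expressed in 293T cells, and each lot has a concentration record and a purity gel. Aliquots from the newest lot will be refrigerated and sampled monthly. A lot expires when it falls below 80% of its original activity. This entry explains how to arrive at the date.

The 293T host matters, because CM3 made there can inhibit neither amylase nor trypsin even when fresh, leaving no decline to date.

1. Measure α-glucosidase inhibition, the best-supported activity for this material.
2. Because that support is limited, first confirm that fresh CM3 inhibits dose-dependently against matched buffer, that acarbose inhibits and that a mock purification does not.
3. Calculate 100 × IC50(fresh) / IC50(stored) monthly, since weakened protein needs higher doses.
4. Base expiry and production bookings on the last month before values fall below 80%, so issued vials meet specification.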